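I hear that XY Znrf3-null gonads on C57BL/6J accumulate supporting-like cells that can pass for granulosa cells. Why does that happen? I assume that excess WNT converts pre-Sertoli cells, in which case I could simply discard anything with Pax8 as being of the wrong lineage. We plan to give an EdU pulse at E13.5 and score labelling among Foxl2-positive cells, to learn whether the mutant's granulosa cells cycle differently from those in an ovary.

The supporting-like cells do expand greatly, and they express more Foxl2 than in wild-type testes. Diversion of precursors and pre-Sertoli cells by raised WNT is a likely explanation, but it is unproven. The Pax8-low cells could instead be immature granulosa cells, so discarding them might remove part of the population you want to study. Pooling everything is risky too, because your EdU index could partly reflect a different mixture of cell types.

Start with Foxl2/Pax8/Sox9 RNAscope plus EdU detection on a few mutants and on XX and XY controls of matching stage and strain. Make sure that weak Pax8 stands above the negative-control signal, as the most granulosa-like cells have the least. Count the Pax8 carriers among the cells you would have scored, then work out the EdU index with and without them.

Present the indices as belonging to marker-defined populations. If the carriers are too few to alter the comparison with ovaries, use your original index. If they alter it, try co-staining every sample and give an index for each group, which is valid under either explanation.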